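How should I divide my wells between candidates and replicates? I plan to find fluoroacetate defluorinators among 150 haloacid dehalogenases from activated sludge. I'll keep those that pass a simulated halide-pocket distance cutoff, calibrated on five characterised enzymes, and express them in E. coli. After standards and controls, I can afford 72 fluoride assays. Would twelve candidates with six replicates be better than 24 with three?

Best answer: Both layouts depend on an earlier gate, where one geometric number, calibrated on a handful of cases, decides what reaches the plate. Gates made that way tend to fit the quirks of their calibration set and sort new cases badly. Replication reduces noise in what gets through, but can't recover anything shut out.

Your distance cutoff may exclude real defluorinators while admitting enzymes that only dechlorinate. Six replicates would then give you very secure negatives, and perhaps the false impression that sludge has little to offer.

Tight pockets in molecular dynamics don't mark out the defluorinators in this family, and neither does position on a tree. The rest of the protein matters, particularly its C-terminal end. Go back to all 150, align them end to end with assayed active and inactive homologs, and rank them with a random forest trained on those labels. Check it by leaving out whole clusters, since near-duplicates inflate accuracy. It is better supported than the cutoff but hardly proven, so take 24 in triplicate: about twenty diverse high scorers, ideally above 0.8, and four from further down.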